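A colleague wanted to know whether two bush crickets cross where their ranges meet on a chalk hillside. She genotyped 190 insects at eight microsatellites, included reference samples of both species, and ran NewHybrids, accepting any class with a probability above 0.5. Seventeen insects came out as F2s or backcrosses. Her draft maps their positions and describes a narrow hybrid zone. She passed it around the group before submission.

Most people would first lengthen the run and check convergence. That cannot reveal the main risk, which is that the zone contains no hybrids. Repeated mutation can produce equal allele lengths in separate species, and with eight loci some pure insects will look mixed however long the program runs. False calls can reach roughly a tenth, about the share on her map.

That rate comes from limited evidence, so she needs her own. She should simulate parentals and hybrid classes from pure references collected near and far, then analyze them with her settings. If f is the fraction of parentals miscalled, she should expect 190 × f false hybrids. Seventeen counts as evidence only if it exceeds that expectation and its uncertainty.

Next she should rerun on subsets and without references, distrusting calls that change, and compare with Structure at K = 2. Disagreements stay unresolved, because Structure misses some real hybrids. Thousands of SNPs would show whether the suspects really fall between the species. Meanwhile, the draft should report putative hybrids and drop the claim of a hybrid zone.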